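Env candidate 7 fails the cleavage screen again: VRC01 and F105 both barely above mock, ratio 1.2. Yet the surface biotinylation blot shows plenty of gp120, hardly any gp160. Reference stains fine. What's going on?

Candidate 7 is probably cleaved well, and the screen is failing it for another reason. Surface gp120 with little gp160 indicates processing, while a ratio of two signals near mock is essentially noise. My best bet is that neither antibody binds well at the CD4 binding site, which both target.

- The site may be masked or mutated. The glycan at 197 can shield it on a well-cleaved trimer, so staining can be marginal even when VRC01 neutralizes the pseudovirus. Also check loop D, the CD4 binding loop and V5 for changes, including added glycans, and whether the parent strain stains. Repair anything accidental.
- gp120 may be shedding during harvest and staining. Biotinylation of attached cells can capture protein that is lost during the longer flow protocol. Detach gently with EDTA, keep everything cold and blot the supernatant alongside the reference. If shedding is heavy, consider the SOS disulfide.
- The protein may be misfolded, although efficient cleavage makes this less likely. In that case, revert the most recent design changes or try expression at 32 °C.

The quickest way to distinguish these is one plate with candidate 7, reference, an uncleaved control and mock. Stain with 2G12 and PGT121 for expression (isolates can lack either epitope), PGT151 and PGT145 for cleaved trimer, F105 and 39F for uncleaved or open Env, and CD4-Ig for receptor binding. Divide each signal by the same expression marker, subtracting mock from both, and set cutoffs from the controls.

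Strong PGT151 with weak F105 and 39F means keep it, whatever VRC01 does. Strong non-neutralizing binding suggests open or misfolded Env. Expression with everything else dim is unresolved, since the epitopes may be missing. If all are dim and the supernatant is rich in gp120, suspect shedding.

If all are dim without excess shedding, check that the blot really reflects abundant surface protein. Run it beside the reference at equal loading, with a no-biotin sample and a cytosolic marker such as GAPDH.

For now, score candidate 7 as unreadable in this screen. A reducing blot for gp41 would confirm cleavage independently, and its own cleavage-defective mutant should show more non-neutralizing binding at equal expression. If you need VRC01 binding and the 197 glycan is present, try N197D. It may not work in every strain, so check that VRC01 rises while PGT145 binding holds and 17b stays low.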